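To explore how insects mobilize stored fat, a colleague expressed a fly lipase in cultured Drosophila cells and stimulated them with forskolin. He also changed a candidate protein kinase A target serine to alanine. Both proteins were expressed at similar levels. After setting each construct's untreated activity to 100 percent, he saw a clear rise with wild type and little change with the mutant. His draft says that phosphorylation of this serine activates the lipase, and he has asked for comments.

Go back to the raw untreated activities and find out whether the mutant works at all. Run empty-vector cells alongside both constructs, then divide the mutant's activity above vector by the wild type's activity above vector. A value near one, within replicate variation, means resting function survived. A value near zero means the missing response tells us nothing about regulation. Setting baselines to 100 percent hides this distinction, and a normal band shows only that protein is present.

I would also build the glutamine variant now. Alanine's closer resemblance to serine is no guarantee of safety. At Ser-505 of phospholipase D1, it reportedly leaves an inactive enzyme, whereas S505Q removes the site and retains basal activity. Support for glutamine is narrow, so let the fly enzyme's unstimulated measurements decide.

Repeat the forskolin treatment with whichever variant passes, show absolute activities, and verify that the kinase activates while mutant phosphorylation drops. If neither passes, withhold the claim, because structural damage and a resting requirement for phosphate would both remain possible.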